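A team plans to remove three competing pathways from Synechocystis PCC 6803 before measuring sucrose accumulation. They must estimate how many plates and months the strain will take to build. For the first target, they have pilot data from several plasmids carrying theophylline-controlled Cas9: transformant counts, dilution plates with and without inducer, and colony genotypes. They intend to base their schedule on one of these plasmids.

Each Synechocystis cell holds roughly twenty chromosome copies, and a finished mutant must lose the original allele from all of them. The schedule follows from what a cell must pass through to get there.

First, it must survive receiving the plasmid. Leaky Cas9 kills at this stage, so basal expression must be low. Second, induction must cut the wild-type copies thoroughly enough that only repaired chromosomes persist. Turning down expression overall helps the first requirement but can defeat the second. Transformant counts alone therefore cannot identify a useful plasmid.

Meeting both requirements takes a strong promoter and a tight switch. Assemble Ptrc, its 5′ untranslated region, the constant region, riboswitch B and untagged Cas9, then add the guide and donor arms of about 350 bp. PconII tends to edit poorly, and riboswitch C combines low output with leak.

To quantify performance, confirm that uninduced transformation approaches that of a control without Cas9 expression. Adjust three fresh colonies separately to an OD730 of 0.2, and plate fivefold dilutions with and without 0.25 mM theophylline. After 10–14 days, calculate survival, S, as induced divided by uninduced counts, corrected for dilution. Genotype green survivors to obtain E, the fraction with no wild-type allele. Restreak mixed colonies on inducer.

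The yield is Y = S × E. Plating N viable cells gives about N × Y edited colonies, and finding k of them takes about k/E genotyping reactions. If S is near one and E near zero, improve cutting before scheduling anything.

Third, the cell must lose the vector before the next edit. RSF1010 plasmids persist, so include PnrsB driving LVA-tagged MazF. The tag limits premature toxicity, and chromosomal regulators provide the nickel response. Expect roughly half the colonies on nickel to be cured, and verify each.

Budget transformation, induction and curing for each target, since simultaneous triple edits are rare. Experience covers few loci, so measure S and E again at every site.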